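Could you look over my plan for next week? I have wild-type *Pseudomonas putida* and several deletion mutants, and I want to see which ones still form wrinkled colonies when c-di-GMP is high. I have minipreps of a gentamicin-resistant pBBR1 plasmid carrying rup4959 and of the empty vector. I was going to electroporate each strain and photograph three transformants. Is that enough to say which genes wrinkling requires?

Change the delivery to triparental mating, even though your DNA is ready. Electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, while conjugation did not. A damaged copy can keep its resistance and pass colony PCR without making active cyclase, so an irrelevant gene could look necessary for wrinkling. The evidence is qualitative and from one laboratory, but the precaution is cheap.

Mix each recipient with an *E. coli* donor and a pRK600 helper, and leave the washed cells on a filter on LB agar overnight at 30°C. Include wild-type and empty-vector matings. Select on nitrofurantoin (100 µg/mL) plus gentamicin (50–100 µg/mL), checking that no parent grows alone.

Streak at least 50 exconjugants per strain, since three could miss a second colony type. Count the types under a stereomicroscope after 48 hours at 30°C.

For any smooth strain, compare its recovered plasmid with your stock by digestion or sequencing. Then cure the strain, mate the plasmid in again, and score another 50. If smoothness persists, complement the deletion before crediting the gene.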